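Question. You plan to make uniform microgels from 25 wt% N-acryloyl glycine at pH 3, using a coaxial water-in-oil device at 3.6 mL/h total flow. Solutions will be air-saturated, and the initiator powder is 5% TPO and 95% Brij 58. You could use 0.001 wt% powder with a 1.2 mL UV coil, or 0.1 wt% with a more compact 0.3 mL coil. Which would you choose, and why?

Model answer. The second option buys speed with a hundredfold increase in one input. Such increases often pass an optimum, because unwanted effects keep growing after the wanted one has levelled off. For example, flooding recipient bacteria with plasmid donors can leave fewer edited cells, since recipients die from being mated repeatedly.

Here the powder resembles the donors, and the vulnerable party is the forming droplet, although only the pattern is shared. Each part of TPO brings nineteen parts of surfactant, which probably shifts dripping toward jetting by reducing interfacial tension. The compact design would sacrifice the uniformity that the device is meant to provide.

I would choose the first option. In this system, 0.1 wt% gives small, very uneven particles, while 0.001 wt% allows uniform ones and still cures 25 wt% monomer in about 20 minutes, despite dissolved oxygen. The larger coil supplies exactly that time. The threshold between these loadings is unknown, so a compromise cannot be assumed safe. I would keep the monomer concentrated, tune for steady dripping, and check sizes and conversion, answering any undercuring with longer illumination before more powder.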